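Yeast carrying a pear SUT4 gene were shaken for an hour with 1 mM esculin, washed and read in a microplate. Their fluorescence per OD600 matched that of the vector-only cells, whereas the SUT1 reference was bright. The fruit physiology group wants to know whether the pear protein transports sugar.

Each reading is background plus transported esculin, and transport scales as Vmax × S/(Km + S) at concentration S. Suppose Km is 8 mM. At 1 mM, transport is Vmax/9, which background scatter can hide completely. At 8 mM it is Vmax/2, or 4.5 times larger. Therefore, repeat at 8 mM, pH 5, with matched vector cells. Because sucrose competes for the carrier, 20 mM should reduce real uptake more than glucose or sorbitol does. Success varies among laboratories, so verify the concentration with your own dilution series.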